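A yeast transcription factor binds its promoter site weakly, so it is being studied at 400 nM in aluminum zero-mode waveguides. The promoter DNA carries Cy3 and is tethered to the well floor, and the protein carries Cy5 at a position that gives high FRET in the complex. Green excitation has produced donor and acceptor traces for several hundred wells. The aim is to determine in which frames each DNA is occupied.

The rule follows from where the photons originate. Let f be the fraction of a frame spent bound, D0 the unbound donor intensity, Δ the donor loss on binding, and a the acceptor gain. Labeled protein also sticks to the well, contributing a wandering signal S even under green excitation. The two channels are therefore:

D = D0 − fΔ

A = S + fa

For empty DNA, the efficiency A/(A + D) becomes S/(S + D0). Aluminum quenches Cy5, so real complexes may read only 0.5–0.6, and an S near 0.4 × D0 reaches the midpoint cutoff. Thresholding efficiency then invents events and joins real ones.

However, S is absent from the donor equation. Multiplying the acceptor by the squared donor change gives:

**M = A × (D − D0)² = (S + fa)f²Δ²**

At f = 0, this vanishes apart from noise, even with protein on the walls. At f = 1, it is large. Apply it as follows.

1. Correct both channels for background and bleed-through.
2. Remove stretches where the donor falls below its bound level to background, since blinking and bleaching also make M large.
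3. Take D0 as the median of that trace's upper donor plateau.
4. Calculate M in every frame.
5. Choose one threshold for each trace, because M scales with brightness cubed and illumination differs between wells. Substituting f = ½ gives one eighth of the bound value when S is zero, and one quarter when S dominates. Start in that range, provided it clears the noise, and call higher frames bound.
6. Confirm that events start and finish with opposing steps in the two channels.

The derivation assumes a stable D0 and a clear donor drop, so low-FRET complexes may be missed, and M gives no distances. Its error rates are unmeasured. Check that a nonbinding promoter mutant with 400 nM labeled protein yields essentially no events.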